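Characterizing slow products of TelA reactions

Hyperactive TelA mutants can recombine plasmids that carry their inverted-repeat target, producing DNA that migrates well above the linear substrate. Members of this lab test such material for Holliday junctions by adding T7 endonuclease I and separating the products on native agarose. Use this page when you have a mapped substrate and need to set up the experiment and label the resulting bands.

Plan around fragments one arm long. The familiar model of two opposing cuts predicts paired arms, but these junctions, when formed at perfect repeats, behave largely as though every strand were cleaved. A digest of only 3 units for 10 minutes at 30 °C can have this effect, in crude or purified samples.

1. Form junctions before linearizing the plasmid, because negative supercoiling promotes recombination.
2. Measure from the site's centre to the restriction cut in each direction, and label these lengths a and b. They are your likely main bands. The smaller binds less stain despite being equally abundant.
3. Label a + b, 2a and 2b as minor candidates, since some two-strand cleavage can occur. Both pairing orientations are possible, with 2a and 2b reporting the joining of like arms.
4. Isolate each slow species for its own digest, since unreacted DNA comigrates with a + b. The highest bands probably contain several junctions and may release more paired arms, although single arms still prevail.
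5. Load isolated junction without nuclease, because normal telomere resolution also generates a and b.
6. Treat unreacted linear DNA with nuclease to exclude cleavage of the target itself. When both controls are clean, score conversion to single arms as consistent with a junction.
7. If orientation matters, try a reduced dose and a time course, because only paired arms carry that information.
8. Test any asymmetric centre beside the symmetric one, using the same mutant and digest. One asymmetric position between the scissile phosphates changes little, while a site with three can give either pattern.

Support for this guidance is qualitative and comes from a single laboratory's resolvase system. Symmetry has not been proved responsible, nor has overdigestion been ruled out, and less active mutants may give more full-length product. Retain the two-strand model for ordinary asymmetric junctions, and assess other nucleases separately.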